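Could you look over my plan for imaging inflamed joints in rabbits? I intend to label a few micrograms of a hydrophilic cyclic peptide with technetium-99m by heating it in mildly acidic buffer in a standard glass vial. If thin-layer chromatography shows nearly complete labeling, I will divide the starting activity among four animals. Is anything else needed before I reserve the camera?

Count the withdrawn liquid and emptied vial from a rehearsal batch. Chromatography describes only the liquid, and at around 5 μg, glass can keep over 80% of even a hydrophilic tracer. Divide decay-corrected withdrawn activity by starting activity to see how yours fares. If recovery is poor, try silanized glass with modestly more unlabeled peptide, then recount. Carrier need not hurt: a technetium PD-L1 peptide targets mouse tumors best at intermediate molar activity, though your rabbits need their own biodistribution check. Reserve the camera once recovered activity covers four doses.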